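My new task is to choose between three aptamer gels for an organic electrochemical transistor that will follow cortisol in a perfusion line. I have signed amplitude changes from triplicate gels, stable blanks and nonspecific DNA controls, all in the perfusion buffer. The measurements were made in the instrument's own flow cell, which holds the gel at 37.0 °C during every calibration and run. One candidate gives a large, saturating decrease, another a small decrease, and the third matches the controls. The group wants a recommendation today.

Is there anything that could overturn this ranking? These gels evidently sense neutral cortisol through the capacitance change that accompanies refolding. That response can fade out or switch direction at another temperature even though binding persists. If the screen had been done on the bench for a device used warm, or if the device had to ride through ambient swings, I would need to compare candidates and assign signs at several controlled temperatures.

Here the gel is at 37.0 °C for screening, calibration and use, so the data already describe the only condition that matters. The third aptamer might be binding silently, but that would not make it useful in this cell. A temperature series would not change my choice.

I'll go ahead with the strong responder. I'll take R = ΔV − ΔV₀ from the existing amplitudes and blanks, fit R = Rmax·c/(KD + c) against free cortisol, and check that the apparent KD suits our expected concentrations. My recommendation will state that lower amplitude means more cortisol at 37.0 °C.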